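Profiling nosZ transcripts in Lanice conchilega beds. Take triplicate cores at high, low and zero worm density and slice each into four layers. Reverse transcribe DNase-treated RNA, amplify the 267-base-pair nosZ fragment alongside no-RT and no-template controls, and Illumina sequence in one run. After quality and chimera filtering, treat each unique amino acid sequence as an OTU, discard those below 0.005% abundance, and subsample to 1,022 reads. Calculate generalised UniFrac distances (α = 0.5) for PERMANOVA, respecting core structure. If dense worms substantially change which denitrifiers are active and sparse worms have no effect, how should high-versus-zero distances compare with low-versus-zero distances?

High-versus-zero distances should be clearly larger, while low-versus-zero distances should resemble those between replicate worm-free cores, which will be above zero. Sequencing errors and shallow subsampling could blur this contrast by creating or missing rare OTUs. However, all samples share one run and read depth, and generalised UniFrac gives little weight to rare, near-identical variants, so 1,022 reads should capture a substantial shift. Vertical zonation could also obscure it, so compare matching layers and permute whole cores. Three cores per density limit pairwise permutation p-values to 0.1 at best, making the overall test more useful. The expected ordering holds, with high-density samples separating and low-density samples overlapping the worm-free ones.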